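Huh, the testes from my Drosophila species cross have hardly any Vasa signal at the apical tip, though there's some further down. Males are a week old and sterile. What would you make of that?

I'd suspect loss of the early germ cells, since Vasa is normally strong at the tip, but sterility alone doesn't prove it.

1. The stem cells may have been lost, leaving older cysts further down. Expect a shrunken tip, and compare newly eclosed males to see whether it empties with age.

2. The cells may be present but staining poorly, through low expression or weak antibody recognition. The DSHB rat monoclonal, for instance, sees melanogaster but not simulans Vasa and can miss early germ cells in their hybrids' ovaries, though testes may differ. Expect a tip still packed with small, DAPI-bright nuclei, and try a polyclonal anti-Vasa that stains both parents, with 0.3% Triton overnight.

To distinguish these, stain hybrids and both parents for Vasa, Hts (1B1) and DAPI, adding Fas3 to locate the hub. Spectrosomes and branched fusomes near the hub mean the early germline survives. In that case, check live squashes by phase contrast for a later block.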